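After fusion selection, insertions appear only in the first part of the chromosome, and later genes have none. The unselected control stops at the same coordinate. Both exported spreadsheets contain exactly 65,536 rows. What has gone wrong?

Your exports have almost certainly been truncated. The old Excel .xls format holds exactly 65,536 rows, so a table sorted by coordinate loses everything beyond that point. The unselected control stopping there too shows that the cutoff has nothing to do with fusion selection.

Go back to the pipeline's original output and export it as CSV or tab-delimited text, or as .xlsx, which holds 1,048,576 rows. Resaving the existing spreadsheets won't restore the missing data. If your table has a row for every base, even .xlsx may be too small, so work from text files in R or Python.

To confirm, run wc -l and tail on the original tables, or open the alignments in IGV and look beyond the cutoff. An identical final coordinate makes sense if both tables list the same positions, such as every possible insertion site, or were split from one merged table. If the text files are also short, look for an earlier step that passed through .xls, and regenerate the counts from the alignments. You shouldn't need to resequence.

Then rerun any normalisation, enrichment or essentiality calls, since the totals were wrong and later genes may have been scored as empty. Check that insertions now reach the end of the chromosome and that any plasmids are included, as those often come last in the file.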